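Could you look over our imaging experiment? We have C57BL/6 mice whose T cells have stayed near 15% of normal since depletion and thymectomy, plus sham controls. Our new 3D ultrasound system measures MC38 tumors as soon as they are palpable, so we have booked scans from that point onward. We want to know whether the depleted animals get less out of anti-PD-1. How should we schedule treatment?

Most people would dose at first detection, but the remaining T cells can control such small tumors, hiding the deficit however precisely you image. Laboratories disagree on whether larger MC38 tumors respond, so pilot anti-PD-1 against isotype in both hosts at several sizes, including 100–200 mm³. Keep any size that separates them. If advanced tumors resist even in shams, give every arm 12 Gy locally and 4 mg/kg intraperitoneal cisplatin, then antibody two, five and eight days later. Shams may then benefit while depleted mice do not. Evidence is limited, so pilot this too.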